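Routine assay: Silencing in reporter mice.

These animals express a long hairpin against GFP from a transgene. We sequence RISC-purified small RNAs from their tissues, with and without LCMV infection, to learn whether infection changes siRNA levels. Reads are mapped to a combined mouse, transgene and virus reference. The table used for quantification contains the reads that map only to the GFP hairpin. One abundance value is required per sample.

1. Confirm which reads are being counted. Extra care is needed when siRNAs are estimated from LCMV reads, because viral 5′ ends shed 20-nt fragments with a non-templated G. Those appear largely Dicer-independent, copurify with RISC, and have longer forms that enter the siRNA window. This table holds only GFP hairpin reads, so the viral fragments cannot contribute and ordinary counting applies.
2. Sum all 21–23-nt reads from the hairpin, counting each once even if it aligns to both arms. No terminal G filter or separate tally is needed, because the hairpin contains no viral terminus.
3. Calculate 1,000,000 × that sum ÷ mouse miRNA reads. This puts libraries of different depths on a common scale.
4. View the length distribution for sense and antisense reads. A peak near 22 nt is the usual evidence of Dicer processing, whereas a broad spread suggests degradation.
5. Compare infected and uninfected animals using these values. Treat each mouse as one replicate, because reads from the same animal are not independent observations.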